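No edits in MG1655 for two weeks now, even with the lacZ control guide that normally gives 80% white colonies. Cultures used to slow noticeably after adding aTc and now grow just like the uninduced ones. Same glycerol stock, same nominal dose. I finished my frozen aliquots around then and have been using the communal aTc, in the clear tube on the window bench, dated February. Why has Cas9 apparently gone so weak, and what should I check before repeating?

The communal aTc has almost certainly degraded. It is light sensitive, and the switch coincides with losing both editing and the growth slowdown.

1. Make fresh stock from powder, typically 1 mg/ml in ethanol, and keep foil-wrapped aliquots at −20 °C.
2. Split one lacZ control culture into fresh aTc, communal aTc and no inducer, using your usual dose and shielding them from light. If only fresh aTc restores the slowdown and roughly 80% white colonies, resume your experiments.
3. If fresh aTc also fails, check your antibiotics, sequence the editing plasmids and retransform from a verified prep.

Remake any plates containing the old stock, and warn whoever shares it. Don't compensate with a higher dose, because its remaining potency is unknown.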